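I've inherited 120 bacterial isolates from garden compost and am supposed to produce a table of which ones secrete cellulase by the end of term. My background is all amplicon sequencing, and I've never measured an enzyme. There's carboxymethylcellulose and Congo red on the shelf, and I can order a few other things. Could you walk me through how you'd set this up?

Your shelf already has the essentials. Grow the isolates on carboxymethylcellulose (CMC) agar and stain with Congo red, which binds the intact polymer and leaves a pale halo where it has been digested. Allow about three weeks, including a pilot with the controls and a few isolates.

- Make the agar with, per liter, 5 g CMC, 2 g sodium nitrate, 1 g dipotassium phosphate, 0.5 g each of magnesium sulfate, potassium chloride and yeast extract, and 15 g agar, at pH 7. Sprinkle the CMC into stirring water before autoclaving, because it clumps badly.
- Restreak the isolates for purity, then spot 2 µL of fresh culture, six per plate. Three independent runs take about 60 plates, plus controls. Use a known cellulolytic Bacillus subtilis as the positive and E. coli K-12 as the negative.
- Incubate at 30 °C, or their isolation temperature, for 48 hours, giving slow growers up to five days.
- Photograph and measure the colonies before staining, and keep a separate master plate, since they can wash off.
- Flood with 0.1% Congo red for 15 minutes, pour off, and destain with 1 M NaCl for 15 minutes, repeating if needed. Measure the halo diameters.

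In your table, report growth, incubation time, colony and halo diameters, their ratio, and the final call. I'd score an isolate positive when clearing extends beyond the colony in at least two runs. Record failure to grow as undetermined, and retry those on tenth-strength tryptic soy agar with CMC. Retest overlapping halos on separate plates.

Label the result "CMCase activity," since it doesn't establish digestion of crystalline cellulose. If you need more than a rough ranking, order DNS reagent and measure the reducing sugar released from CMC by supernatants of your best ten, against glucose standards and time-zero blanks.

Collect Congo red as hazardous waste, and check local containment rules and any existing 16S identifications, because compost can harbor opportunistic pathogens.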